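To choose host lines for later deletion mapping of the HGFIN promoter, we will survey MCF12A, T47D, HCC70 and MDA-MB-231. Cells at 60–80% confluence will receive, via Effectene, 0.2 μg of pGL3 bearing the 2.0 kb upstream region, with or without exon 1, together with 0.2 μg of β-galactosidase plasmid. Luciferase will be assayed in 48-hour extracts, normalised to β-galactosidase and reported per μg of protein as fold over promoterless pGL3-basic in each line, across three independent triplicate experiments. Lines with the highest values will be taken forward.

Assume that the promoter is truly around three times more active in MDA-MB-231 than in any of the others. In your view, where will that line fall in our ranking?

MDA-MB-231 should rank first, at roughly three times the value of the other lines.

Poorer plasmid uptake could lower its raw luciferase signal, but the design accounts for that. The β-galactosidase plasmid is delivered in the same complexes, so reduced uptake lowers both reporters together and largely cancels in their ratio. Expressing the result as fold over pGL3-basic within each line also cancels line-specific differences in β-galactosidase expression and protein yield, since these affect the test and promoterless wells alike.

Uptake would alter the ranking only if it were so poor that readings approached instrument background. MDA-MB-231 is routinely transfected for reporter assays, and luciferase detection at 48 hours is sensitive, so there is little reason to expect that here.

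Three independent triplicate experiments should resolve a threefold difference, although the measured ratio will not be exact and the other lines may swap places among themselves. The survey suits its purpose, and MDA-MB-231 should be taken forward for deletion mapping.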